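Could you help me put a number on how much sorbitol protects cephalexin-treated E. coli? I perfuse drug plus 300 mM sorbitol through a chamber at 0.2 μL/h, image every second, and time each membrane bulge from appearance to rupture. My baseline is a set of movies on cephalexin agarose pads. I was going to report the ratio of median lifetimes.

Replace the pad baseline with a flow-only control, using the same chamber, rate, cephalexin dose and medium switch without sorbitol. Even gentle flow can detach bulges, which stop growing and persist, so your ratio could credit sorbitol with a delay caused by perfusion.

In both arms, score detachment as its own outcome whenever a gap opens or a bulge moves independently. Report the detached fraction and lifetimes with and without those bulges, since simply dropping them also biases the comparison. Detachment's share of the delay is unsettled, so check whether your longest survivors stopped growing after separating.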